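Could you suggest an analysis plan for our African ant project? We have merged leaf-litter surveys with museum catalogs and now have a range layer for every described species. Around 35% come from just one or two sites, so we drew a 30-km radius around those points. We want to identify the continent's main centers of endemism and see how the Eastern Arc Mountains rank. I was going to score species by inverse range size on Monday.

Change the score before you run it, since those circles probably understate many ranges and will make survey sites look exceptional.

First, give every ant the weight 1/(range area + c) and total it per equal-area cell. Begin at c = 60,000 km², roughly twenty times your circle. A circle-sized constant is much too weak.

Next, map widely spaced values from zero to 120,000 km², because the default is only a judgment from inspecting maps. Settle on the lowest that subdues most lone spots while compact, well-documented centers, such as the Eastern Arc, still stand out.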